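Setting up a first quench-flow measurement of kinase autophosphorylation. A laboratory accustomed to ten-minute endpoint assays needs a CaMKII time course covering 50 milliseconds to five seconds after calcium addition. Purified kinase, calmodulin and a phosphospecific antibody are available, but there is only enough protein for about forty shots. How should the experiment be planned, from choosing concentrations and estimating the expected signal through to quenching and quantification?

Aim for a single exponential under saturating conditions, and settle the detection by hand before spending any shots. Start with 1 µM kinase subunits, 10 µM calmodulin and 0.2 mM EGTA in one syringe, and 1.2 mM calcium chloride with 1 mM ATP in the other. Make both in 50 mM HEPES at pH 7.4, 150 mM KCl, 10 mM magnesium chloride and 0.1 mg/ml BSA. Equal mixing gives roughly 0.5 mM calcium in excess of EGTA.

Expect a rate of roughly 1 to 20 per second, depending on temperature, so much of the rise could be over by 50 ms. Cooling will slow it, whereas diluting the kinase will not, because phosphorylation occurs within each holoenzyme. A 15 µl load contains about 800 ng of kinase. Recovered in 200 µl, that gives 40 ng per 10 µl lane, or 4 ng of phosphoprotein at 10% conversion, which a good antibody should detect.

Quench with EDTA at 50 mM final, buffered near pH 8, and collect into SDS sample buffer. EGTA alone is inadequate because the phosphorylated kinase stays active without calcium. Check by hand that adding quench before calcium prevents labelling, and fall back on acid if early points suggest slow stopping. Rehearse with dye to check recovery and the volume lost in priming.

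Spend four shots on a pilot at 20 ms, 100 ms, 500 ms and 5 s, and blot them before continuing. Then use 24 for triplicates at 0.025, 0.05, 0.1, 0.2, 0.4, 0.8, 2 and 5 s in shuffled order. Four more cover calcium-free controls and a reference point at the start and end, leaving eight spare.

Quantify by two-colour fluorescent blotting against total kinase, with a standard curve of mixed phosphorylated and unphosphorylated protein on every gel. Make that standard with a reaction of about 30 seconds, since ten minutes allows secondary sites to fill. Fit rate and amplitude, and use radiolabelled ATP if absolute stoichiometry matters.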